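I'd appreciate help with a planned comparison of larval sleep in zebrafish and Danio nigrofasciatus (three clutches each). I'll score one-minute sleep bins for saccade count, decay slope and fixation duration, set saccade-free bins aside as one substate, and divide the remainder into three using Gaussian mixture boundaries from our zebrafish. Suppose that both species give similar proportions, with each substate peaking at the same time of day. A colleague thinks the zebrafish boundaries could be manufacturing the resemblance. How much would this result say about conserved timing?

Let's start with what the boundaries can do. They were learned on zebrafish, and they will sort any bin containing saccades into three classes, whether or not the new species has three natural clusters. So your colleague is right that recovering the categories proves little. But we give the classifier only eye-movement features, with no clock time. Fixed boundaries don't impose proportions either, provided we haven't rescaled each species to match. If nigrofasciatus had a flat or shifted rhythm in those features, we would see flat or shifted curves. The saccade-free class doesn't depend on the mixture model at all.

Next we ask whether the measurements transfer. They rely on trackable eyes, comparable saccade mechanics and immobility having a similar meaning. A close Danio relative at a matched larval stage should meet those requirements well. A large difference in kinematics would tend to pile bins into one class and spoil the resemblance. To create false agreement, it would have to offset a biological difference so neatly that both the proportions and all four peaks lined up, which is unlikely.

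We should also consider that both species will presumably share a lighting schedule. Light could drive some of the pattern directly, so matching peaks needn't mean matching internal clock control. That limits what we say about mechanism, but a shared response to the day is still shared timing.

We would therefore have good evidence that the daily timing of these eye-movement-defined sleep substates is conserved between the two species under these conditions. The zebrafish boundaries are not a plausible source of that agreement. Plotting the raw features against time would show this directly to your colleague. We would need an independent mixture fit only to claim that nigrofasciatus has the same discrete clusters, and constant conditions only to claim that the timing is circadian.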